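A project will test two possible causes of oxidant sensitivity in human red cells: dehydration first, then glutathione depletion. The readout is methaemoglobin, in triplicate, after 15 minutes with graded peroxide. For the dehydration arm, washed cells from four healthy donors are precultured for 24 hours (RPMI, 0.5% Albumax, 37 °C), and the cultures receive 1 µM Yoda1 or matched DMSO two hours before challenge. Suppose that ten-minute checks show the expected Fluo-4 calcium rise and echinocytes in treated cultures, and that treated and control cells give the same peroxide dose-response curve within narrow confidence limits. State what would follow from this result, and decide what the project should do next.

The calcium rise tells me that Yoda1 reached Piezo1, so the Albumax cannot have sequestered all of it. Narrow confidence limits make noise a poor explanation for the matching curves, and matched DMSO accounts for the solvent. I can accept that this treatment had little or no effect on peroxide-induced methaemoglobin in these four donors' cells.

To extend that to dehydration, though, I would have to equate a spiky, calcium-loaded cell at ten minutes with a water-depleted cell at two hours. Those differ in both property and time. Fluo-4 reports calcium, whereas shrinkage requires enough potassium loss through the Gardos channel, with chloride and water following. Echinocytes do not close the gap, since calcium can change membrane lipids and the cytoskeleton, and thereby shape, without much loss of volume.

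Even real early shrinkage might not last. Piezo1 inactivates, the calcium pump is powerful in fed cells at 37 °C, and RPMI contains only about 0.4 mM calcium. The stimulus could therefore be brief or weak, particularly after a day in culture and with albumin binding some of the drug. Against that, red cells regain lost potassium slowly, so substantial dehydration could well persist. I cannot tell which happened, because neither observation measured water content, and neither was made when the peroxide arrived.

The result therefore leaves dehydration open as a cause. Dropping it now would risk discarding a hypothesis that was never tested, and finding out is cheap.

The project should repeat the same preculture and treatment and measure mean corpuscular haemoglobin concentration, from haemoglobin and spun haematocrit, at the two-hour point in each donor's treated and control cells. If the treated cells are clearly more concentrated, the negative result stands for that degree of dehydration, and work should move to glutathione depletion. If they are not, the team should adjust the treatment until shrinkage is present at challenge and rerun the peroxide curves before moving on.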